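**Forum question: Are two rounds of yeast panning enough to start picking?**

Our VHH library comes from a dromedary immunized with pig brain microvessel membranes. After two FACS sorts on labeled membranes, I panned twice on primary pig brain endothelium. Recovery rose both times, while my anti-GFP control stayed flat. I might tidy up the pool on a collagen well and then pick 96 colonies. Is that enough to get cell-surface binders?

**Best answer:** You can't tell yet, because most of your pool could be binding extracellular matrix. It can accompany microvessel membranes, and your cultures secrete it too. Anti-GFP stays flat either way, and a final collagen cleanup would leave binders to laminin, fibronectin and the rest.

Go back to your sorted pool. Decellularize wells of your own endothelium without enzymes. Begin every round, including the first, with two hours on that matrix at 4°C, then transfer the nonadherent yeast to live cells. Calculate percent recovery on each, and pick when cells clearly beat both matrix and the control.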